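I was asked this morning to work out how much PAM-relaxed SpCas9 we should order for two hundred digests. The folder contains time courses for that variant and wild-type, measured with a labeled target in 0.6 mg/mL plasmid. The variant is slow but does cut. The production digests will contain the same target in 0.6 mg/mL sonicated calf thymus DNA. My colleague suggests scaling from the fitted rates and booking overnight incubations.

The rates came from plasmid, but the digests will contain fragmented genomic DNA. I cannot carry them over just because the masses match. At that loading the variant might make no detectable product, so an order based on those rates could be useless. Wild-type could fool me too, starting briskly and then stalling with most target intact.

Those expectations come from sheared salmon DNA and the cause is uncertain, so I need to test our thymus stock itself. I will get active fractions from equimolar enzyme and target endpoints, then run both enzymes against each DNA at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Ribonucleoprotein goes in last, and my samples will span seconds to two hours.

I will fit cut over total target to A(1 − exp(−kt)), with a second term if justified. I must leave A free, because yield decides whether these digests are usable. For blank lanes, I will try less DNA before trying overnight. Once a condition gives enough product, I will calculate the order from that recipe.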